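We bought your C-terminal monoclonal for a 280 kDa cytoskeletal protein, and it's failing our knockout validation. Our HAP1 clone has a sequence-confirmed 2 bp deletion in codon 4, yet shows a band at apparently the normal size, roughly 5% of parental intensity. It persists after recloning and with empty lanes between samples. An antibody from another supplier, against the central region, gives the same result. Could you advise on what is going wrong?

Your clone is most likely making a little real protein by starting translation at an in-frame methionine downstream of the frameshift. Losing a few kilodaltons would be invisible at 280 kDa, and both antibodies would still bind. Their agreement argues against cross-reactivity, and your controls largely exclude parental contamination and spillover.

1. Treat the clone with two independent siRNAs against the transcript. If the band fades, it is your target.
2. Check for downstream in-frame ATGs, even hundreds of bases away or behind out-of-frame ones. Use RT-PCR across the first exons to look for the other possibility, splicing or an alternative first exon that bypasses the deletion.
3. For a true null, delete the gene with two guides, check the locus and confirm the transcript is gone. Frameshifting a later exon shared by all isoforms, with a length not divisible by three, is a less certain fallback.
4. Blot parental, clone and null together. A band present in your clone but absent from the null indicates residual protein.

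Meanwhile, treat this clone as a hypomorph, and don't subtract its band as background.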